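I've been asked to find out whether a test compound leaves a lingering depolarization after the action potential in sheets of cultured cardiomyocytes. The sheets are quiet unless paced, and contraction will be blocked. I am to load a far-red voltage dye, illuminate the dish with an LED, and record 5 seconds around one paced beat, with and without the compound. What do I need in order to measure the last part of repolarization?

The upstroke should be easy. My difficulty is the tail, which is small and slow, so a sloping baseline could hide it or imitate it. I know that voltage recordings from lamp- or LED-lit mouse brain slices lose from about one to several percent within seconds, depending on the indicator. That gives me no number for this dye in heart cells, and neither does its reputation under lasers. I'll have to get my own.

Since the sheets stay quiet, I can record 5 seconds with the pacer off, at the same spot and LED setting. I'll note where the brightness starts and how far it drops, in raw units and percent. After scaling each recording to its first frames, I'll subtract the unpaced one from the paced one.

I also need a second unpaced run, processed just like a beat, to show how much false tail survives. I'll repeat all of this in the compound.

If the compound's effect is well above that false tail, I'll report it. If not, I'll ask for microelectrode recordings.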